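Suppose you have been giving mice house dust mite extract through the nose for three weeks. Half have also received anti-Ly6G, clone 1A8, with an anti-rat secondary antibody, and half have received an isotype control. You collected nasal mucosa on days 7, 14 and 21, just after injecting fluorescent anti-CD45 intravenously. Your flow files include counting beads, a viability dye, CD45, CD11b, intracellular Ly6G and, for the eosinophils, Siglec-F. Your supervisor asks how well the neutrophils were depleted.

Most of you would draw one neutrophil gate. But the nose holds both Siglec-F+ and Siglec-F− neutrophils, and over weeks this treatment can suppress the positive cells more reliably. Imagine that they make up a third of the total and all disappear, while the others stay. You would report a feeble 33% depletion, having removed an entire population.

So take your live, single CD11b+ leukocytes that escaped the intravenous label, and select those with intracellular Ly6G, since injected antibody masks the surface. That leaves out the eosinophils. Now divide them by Siglec-F, using a fluorescence-minus-one control.

For each subset on each harvest day, calculate 100 × (1 − mean treated count / mean same-day isotype count), with a confidence interval. Show absolute counts and percentages beside the totals, and judge success subset by subset. That tells you what you tested, because unchanged rhinitis cannot rule out cells that were still there.

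The evidence for this unevenness is limited, and laboratories differ, so measure its direction and size in your own allergic mice.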